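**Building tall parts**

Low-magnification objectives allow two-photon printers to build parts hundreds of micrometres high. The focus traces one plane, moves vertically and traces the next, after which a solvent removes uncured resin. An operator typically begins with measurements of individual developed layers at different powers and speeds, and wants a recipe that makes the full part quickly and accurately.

Overlap alone does not ensure that a stack survives development. Spacing inferred from one layer can be about five times too wide, leaving shrunken parts, distorted parts or bare substrate. One plausible explanation is that each voxel has a firm centre and fragile ends. Raising power may simply make a faulty stack taller, and slowing the scan is no dependable cure.

Calibration must therefore use stacks. At exposures that individual layers withstand, print small blocks as tall as the intended part. Vary spacing against power at several speeds, reaching below a tenth of the initial spacing estimate. Hold hatching, substrate preparation and development at their production settings.

View the developed blocks in profile and compare their heights with the design. The right spacing is the widest that reliably preserves both shape and height, since much closer layers risk overgrowth. With spacing fixed, gain throughput by increasing scan speed, and examine the actual part before and after development.

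Evidence for the fivefold gap is limited. Other chemistries and optics, especially high-aperture lenses, require their own calibration.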